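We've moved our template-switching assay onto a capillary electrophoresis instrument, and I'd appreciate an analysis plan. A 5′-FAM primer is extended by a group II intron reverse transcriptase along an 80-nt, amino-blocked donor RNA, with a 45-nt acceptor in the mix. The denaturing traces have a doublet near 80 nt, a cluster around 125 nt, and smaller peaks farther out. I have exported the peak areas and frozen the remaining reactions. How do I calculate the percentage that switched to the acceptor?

Use those frozen reactions to sequence the longer products before assigning their peaks. A capillary separates by size, and several products can share a size. The enzyme can jump to a second donor, internally or at its end, despite the amino block. Free primer also appears able to start directly at template ends. Your 125-nt cluster could thus include cDNAs with no acceptor.

1. Run the full reaction alongside one without acceptor and one with primer and acceptor but no donor. Examine the no-acceptor trace near 125 nt as well as 160 nt. Check annealing on a native gel.
2. Integrate the completed donor peak and its non-templated additions to obtain U. Leave out primer and incomplete copies.
3. Split all longer peaks into size windows, each with area I. Do not divide by length.
4. Recover matching windows from a preparative denaturing gel. Sequence them using amplification that needs no acceptor sequence, such as through an adapter ligated to the cDNA 3′ end. About 100 independent reads per window give fractions within roughly ten percentage points.
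5. Score c, the fraction of reads starting with a properly primed, complete donor copy. Score a, the fraction of all reads where such a copy continues into acceptor. Allow a few extra junction nucleotides, count each molecule once, and state whether acceptor following a second donor copy qualifies.
6. Calculate percent switched as 100 × Σ(I × a) / [U + Σ(I × c)].
7. Compare the inferred donor-derived signal with the no-acceptor trace. Agreement will be approximate because the templates compete for enzyme.

If reads and controls both show negligible side products, areas alone will do under these conditions. Without reads, call the longer-product fraction an upper bound and any control-subtracted value approximate. Evidence for mixed products comes from one enzyme with primer in slight excess, and the weighting is unvalidated and sensitive to amplification bias, so keep step 7.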